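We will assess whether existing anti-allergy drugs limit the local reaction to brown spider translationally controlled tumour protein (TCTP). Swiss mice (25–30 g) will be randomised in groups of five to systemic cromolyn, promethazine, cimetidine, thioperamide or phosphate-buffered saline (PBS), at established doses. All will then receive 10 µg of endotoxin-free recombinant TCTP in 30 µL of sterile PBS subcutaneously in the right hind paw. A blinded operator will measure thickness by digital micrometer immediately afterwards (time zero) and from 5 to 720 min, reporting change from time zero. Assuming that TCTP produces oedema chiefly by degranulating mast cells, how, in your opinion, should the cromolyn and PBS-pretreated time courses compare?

Your time-zero reading already includes the 30 µL bolus, so later changes combine fluid absorption, needle injury and TCTP oedema. Both groups receive the same puncture and volume, so the first two should largely cancel. The cancellation is slightly imperfect, because cromolyn could also suppress mast cell activation caused by the needle. To mislead you, however, that swelling would have to rival the protein response, and sterile PBS normally causes only a small, brief disturbance. A PBS-injected paw would help quantify absolute TCTP oedema, but is unlikely to change the ranking.

The other consideration is that cromolyn stabilises mouse mast cells less effectively than rat mast cells and is cleared quickly. At an established dose given shortly before challenge, that is a reason to expect incomplete inhibition, with some swelling remaining.

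On your assumption, the cromolyn curve should lie clearly below the PBS curve. PBS-pretreated paws should thicken rapidly, peaking at roughly 5 to 30 minutes and subsiding over the following hours. Cromolyn should blunt that peak, with the largest gap in about the first hour and the curves converging towards 720 minutes. Late values may dip below zero simply because the injected fluid has been absorbed.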